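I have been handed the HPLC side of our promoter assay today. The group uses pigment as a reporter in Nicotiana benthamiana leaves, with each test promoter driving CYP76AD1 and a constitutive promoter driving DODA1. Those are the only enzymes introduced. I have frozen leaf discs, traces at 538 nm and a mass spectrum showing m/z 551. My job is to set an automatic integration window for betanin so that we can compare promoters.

I should run both gomphrenin I and betanin standards before fixing any window. Our reporter leaves sugar attachment to the plant, which probably modifies betanidin at position 6 instead of 5, making gomphrenin I the likely main signal. A window set on betanin could miss it, and their shared mass and absorbance would give me no warning. I will separate the standards on C18, match retention times and spike each individually, looking for one enlarged, unsplit peak. The expectation is not firmly established, so our own extracts will decide.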